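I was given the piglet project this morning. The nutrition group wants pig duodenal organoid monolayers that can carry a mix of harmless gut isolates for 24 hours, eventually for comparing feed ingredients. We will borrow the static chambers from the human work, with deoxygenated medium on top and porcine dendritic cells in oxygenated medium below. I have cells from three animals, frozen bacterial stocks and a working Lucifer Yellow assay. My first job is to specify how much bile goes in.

My instinct is to run a sterile toxicity curve and stay beneath the first harmful dose. That could mislead me badly. In hypoxic human duodenal cultures, bile and commensals can each be destructive alone and yet be tolerated together. A sterile curve describes a condition we will never use, and the low dose it suggests might let the isolates overgrow.

The human evidence is thin, and I can't assume it transfers. Pig bile differs, and many pig lactobacilli deconjugate it strongly. I need a layout that tests for protection directly.

I'll assemble the whole model from day one, with immune cells, intended inoculum and apical hypoxia. Conjugated bile salts go in at 0, 2, 4 and 8 mM, with 0, 0.5, 1 and 2 mM phosphatidylcholine. Each level gets inoculated and sterile replicates. Extra sterile wells in air, at 0 and 4 mM, will tell me whether injury depends on oxygen.

Appearance won't prove survival, so I need live/dead staining alongside permeability, calculated as (basal volume × basal dye concentration) / (area × time × apical dye concentration). I'll also measure porcine TNF-α and IL-10 underneath and run viability qPCR for each isolate. That lets me check whether a damaged well simply missed its inoculum.

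I'm writing the acceptance rule down now. A dose passes if its colonised wells stay within replicate variation of hypoxic wells without bile or bacteria. Dead bile-only or bacteria-only wells do not count against it.

Of those that pass, I'll take the one nearest the fasting concentration. The human figure of about 4 mM is my placeholder until I check the piglet value. I won't trim it without testing, and losing a sensitive isolate matters only if the nutrition group needs that one. Then I'll confirm the choice in all three animals, and again if the mix changes.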